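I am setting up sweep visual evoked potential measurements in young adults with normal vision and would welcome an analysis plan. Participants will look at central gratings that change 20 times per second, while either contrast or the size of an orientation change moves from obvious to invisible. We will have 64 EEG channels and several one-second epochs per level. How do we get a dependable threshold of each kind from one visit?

Your key choice is to reference to the mean of O1, O2, Oz, POz and Iz. The customary whole-head average gives lower z-scores for these responses and thresholds that agree less well within a visit, probably because the local reference removes proportionally more noise than signal.

Repair bad channels first, then subtract that five-electrode mean from each channel. Oz belongs in the mean despite carrying the largest response. Never pool the five resulting waveforms, as they cancel exactly.

At each level, average the epochs and then Fourier transform the average. Express the 20 Hz amplitude as a z-score against six bins on either side, omitting 19 and 21 Hz. For every participant and condition, use the electrode whose mean z is greatest in the more visible half of the sweep.

Some scatter will remain, particularly for orientation. Read each sweep from strong to weak, and report the last nonsignificant level that has at least three of its four predecessors above z = 2.33.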